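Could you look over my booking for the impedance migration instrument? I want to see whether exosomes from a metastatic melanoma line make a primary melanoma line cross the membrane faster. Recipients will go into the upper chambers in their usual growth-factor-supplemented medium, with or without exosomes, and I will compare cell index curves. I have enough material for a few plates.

Turn down the recipients' own exosome secretion in half the wells, starting with your first plate. Their vesicles and your supplements may already provide all the stimulus they can use, making active donor exosomes look inert.

Pretreat with GW4869 at a dose you have confirmed lowers release per cell and preserves viability for the entire exposure, trying 10–20 µM. Maintain it during recording. Cross inhibitor or matched DMSO with donor exosomes or plain liposomes. Compare the two inhibited curves first: a higher signal with exosomes suggests they restore migration when secretion is reduced.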